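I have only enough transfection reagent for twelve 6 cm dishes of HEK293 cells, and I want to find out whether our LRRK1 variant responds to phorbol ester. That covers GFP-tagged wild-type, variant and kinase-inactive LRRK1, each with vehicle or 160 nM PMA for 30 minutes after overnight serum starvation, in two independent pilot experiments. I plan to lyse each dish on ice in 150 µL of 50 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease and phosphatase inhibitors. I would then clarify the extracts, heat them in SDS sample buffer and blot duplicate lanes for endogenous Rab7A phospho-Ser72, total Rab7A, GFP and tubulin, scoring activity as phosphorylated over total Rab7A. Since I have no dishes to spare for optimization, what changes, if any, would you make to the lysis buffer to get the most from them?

Your readout is a phosphate that LRRK1 puts on Rab7A while the cells are still alive. The buffer therefore only has to extract Rab7A and keep its phosphorylation unchanged until the sample reaches SDS.

Rab7A is attached to membranes by lipid tails, so losing it in the pellet is a reasonable thought. However, 1% Triton with physiological salt should dissolve those membranes well and release your GFP-tagged LRRK1 too. A harsher buffer would mostly add nuclear material and could make such a small volume viscous and awkward to load. Magnesium, nucleotide or glycerol might matter if you were preserving a Rab interaction or purifying active kinase, but you are going to denature everything.

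Could the signal change after lysis? Loss of phosphate is the main threat, and you already have ice and phosphatase inhibitors to deal with it. Continued phosphorylation is unlikely to matter once the cell's ATP and magnesium are diluted and the extract is cold, so I see little to gain from adding a chelator.

The volume is sensible as well. A nearly confluent 6 cm dish of HEK293 cells should give several hundred micrograms of protein, which in 150 µL is concentrated enough to load directly and ample for duplicate lanes. If the signal turns out weak, I would suspect expression, stimulation or the antibody before extraction. Your GFP blot and wild-type dishes will help you tell whether the assay worked, while the kinase-inactive dishes will show how much of any PMA response occurs without activity from the transfected kinase. Total Rab7A will account for modest differences in recovery.

I would make no changes to the buffer. I am quite confident that it suits this measurement, and none of the plausible additions solves a problem you are likely to have. Go ahead with all twelve dishes as planned.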